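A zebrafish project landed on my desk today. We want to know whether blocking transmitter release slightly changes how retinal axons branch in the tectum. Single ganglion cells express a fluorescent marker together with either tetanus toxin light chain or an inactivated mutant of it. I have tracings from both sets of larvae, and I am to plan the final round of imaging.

I can't assume the mutant gives normal arbors. The fly equivalent, IMPTNT-V, can alter branching slightly and might retain activity. That evidence is slim and may not transfer to fish, so I'll measure it here by including marker-only larvae from the same clutches.

I want intervals for active minus marker-only, mutant minus marker-only, and active minus mutant. Should the mutant move a fifth as far as the active form, our present comparison would miss a fifth of the change. I'll call the mutant neutral only if its interval against marker-only excludes shifts we care about.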